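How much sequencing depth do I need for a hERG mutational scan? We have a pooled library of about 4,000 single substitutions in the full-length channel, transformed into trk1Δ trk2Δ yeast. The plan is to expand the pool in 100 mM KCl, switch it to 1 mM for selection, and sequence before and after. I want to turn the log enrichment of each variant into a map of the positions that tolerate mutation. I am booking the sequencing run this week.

Change the selection before budgeting reads. Enrichment requires functional variants to outgrow dead ones, and at 1 mM KCl even wild-type hERG is not expected to support growth. You would be mapping noise at any depth. This channel generally needs around 5–10 mM, so pencil in 7.5 mM.

Run a pilot with separate wild-type and empty-vector cultures. Wash off the pregrowth medium thoroughly, start at OD 0.05 in your real inducing medium, and test 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM for four to five days at room temperature. Get rates from the slope of ln(blank-corrected OD) over time. Select the pool just under the point where empty vector takes off, at the biggest repeatable rate gap. That gap multiplied by selection time approximates the natural-log enrichment separating working from dead variants, which tells you what your sequencing must resolve.

Keep a 100 mM arm to catch toxic variants. Not every lab gets the same rescue, and discrimination among variants is unproven, so check that a known inactive allele behaves like empty vector.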